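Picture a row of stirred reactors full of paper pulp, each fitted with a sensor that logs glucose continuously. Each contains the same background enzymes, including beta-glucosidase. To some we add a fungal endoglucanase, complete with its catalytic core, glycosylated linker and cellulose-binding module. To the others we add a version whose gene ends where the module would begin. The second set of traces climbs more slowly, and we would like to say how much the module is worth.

Look at where that gene ends: the linker is still there. A glycosylated linker without its module can hold an enzyme back on fibres, even when the protein is well folded and works nicely on soluble substrate. However finely our sensors sample, they record the missing module and the leftover linker as one combined effect.

To separate them, we have the same host make the naked core as well. Give it a few spare residues beyond its last helix, because shaving too close can weaken the fold. Check all three melting points, and keep the reactors well below them.

Now vary each enzyme's molar dose at least a hundredfold. Pick one time on the traces and ask what dose reaches a given glucose level. Divide the core's dose by the complete enzyme's, and you have what module and linker are worth together. Divide the linker-bearing form's dose by the core's, and you have the factor by which our first design would have misled us.

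Will that factor exceed one? Laboratories disagree, so measure it on your own pulp, at several glucose levels, with error bars. If it clearly does, quote the first ratio and show the second alongside.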